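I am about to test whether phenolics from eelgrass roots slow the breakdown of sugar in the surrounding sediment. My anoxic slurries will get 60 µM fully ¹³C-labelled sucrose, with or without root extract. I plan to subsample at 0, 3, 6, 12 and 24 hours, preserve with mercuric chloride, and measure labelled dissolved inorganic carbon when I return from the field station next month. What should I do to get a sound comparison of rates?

Split every subsample, including time zero, and immediately freeze one part unpoisoned at −20 °C. Even generous mercury additions can leave cells respiring sucrose during storage, which could hide the inhibition you are looking for.

Measure labelled sucrose in the frozen parts. Each molecule carries twelve labelled carbons, so a vial's excess inorganic ¹³C, above natural abundance, can be at most 12 × (initial − remaining labelled sucrose). Before fitting rates, reject and report any vial exceeding that by more than the combined measurement error. Lower values are normal, so small failures may go unnoticed.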